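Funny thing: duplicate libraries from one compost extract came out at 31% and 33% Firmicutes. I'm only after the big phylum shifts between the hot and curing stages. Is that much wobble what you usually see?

Yes, that's normal, and 31% against 33% is good agreement for duplicate libraries. A difference of a few percentage points in an abundant phylum is routine. At 10,000 reads per library, random sampling alone can separate duplicates by about one point, and small differences in PCR and library preparation easily supply the rest. There's no need to rerun anything.

The change from hot to curing compost is usually much larger. Firmicutes often dominate the hot stage and then fall, sometimes by tens of points, as groups such as Proteobacteria, Bacteroidetes and Chloroflexi increase. Your wobble won't hide a shift like that.

For the comparison itself, I'd do the following:

1. Combine the counts from these duplicates, or keep just one library. They came from the same extract, so they count as one sample in any statistics.

2. Put further effort into independent samples, because compost varies far more from place to place than libraries do. Aim for three to five piles or batches followed through both stages, mixing five or so grabs from a consistent depth for each sample. If you have only one pile, take several separate composites and treat the result as describing that pile.

3. Keep the extraction kit, bead beating, primers and cycle number the same throughout. Bead beating matters especially here, since Firmicutes spores are hard to break and gentle lysis undercounts them. Process hot and curing samples together so that a batch effect can't pass for a stage effect.

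4. Plot every sample by stage, and look for shifts that run in the same direction across piles and exceed the spread within each stage. I wouldn't make much of two or three points in a major phylum, whereas a consistent ten or more is convincing.

When you write it up, describe the changes as relative abundance, since the Firmicutes share can fall simply because other groups have grown.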